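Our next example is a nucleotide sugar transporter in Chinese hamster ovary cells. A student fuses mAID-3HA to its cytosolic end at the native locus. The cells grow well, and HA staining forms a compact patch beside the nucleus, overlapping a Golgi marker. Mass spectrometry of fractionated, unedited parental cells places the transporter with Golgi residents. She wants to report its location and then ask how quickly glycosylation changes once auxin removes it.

Should that patch worry her? A degron can stall a membrane protein in the Golgi on its way elsewhere, even in healthy cells. When the fusion provides the only evidence of location, you need a separate knock-in bearing just a small epitope.

But remember which cells were fractionated. They were unedited, so no tag could have put the protein there, and her images agree with that independent answer. One line is enough. She should report a Golgi transporter, confirm its degradation, and run the time course with the usual untreated and auxin-treated parental controls.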